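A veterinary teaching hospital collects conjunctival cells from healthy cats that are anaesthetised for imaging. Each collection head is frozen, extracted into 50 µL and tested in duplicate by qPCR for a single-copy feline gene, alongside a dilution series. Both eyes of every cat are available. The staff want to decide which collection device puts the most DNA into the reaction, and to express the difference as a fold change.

Start with a small flocked swab, and test it against the cervical brush within each cat. The reason follows from how a Ct arises.

The template amount is N = k × A × c × d × h × r. Here k covers shared processing, A represents the cat's available cells, and the other terms are the fractions contacted, detached, held and released. Abrasiveness mainly raises d, so it cannot predict the product. On healthy feline conjunctiva, expect the product to favour the soft swab roughly fivefold, anaesthesia notwithstanding. Which terms are responsible remains untested.

Fluorescence crosses the threshold when N × (1 + E)^Ct reaches a fixed amount, with efficiency E obtained from the dilution series. Equating this for both devices gives N(swab)/N(brush) = (1 + E)^ΔCt, where ΔCt is brush Ct minus swab Ct. Within a cat, k and A approximately cancel.

Therefore, randomise devices between eyes, exclude inflamed or infected cats, and average the duplicates. Check the differences for normality, apply a paired t-test and insert their mean into the formula. The ratio may change with other models or kits, and it describes host DNA only.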